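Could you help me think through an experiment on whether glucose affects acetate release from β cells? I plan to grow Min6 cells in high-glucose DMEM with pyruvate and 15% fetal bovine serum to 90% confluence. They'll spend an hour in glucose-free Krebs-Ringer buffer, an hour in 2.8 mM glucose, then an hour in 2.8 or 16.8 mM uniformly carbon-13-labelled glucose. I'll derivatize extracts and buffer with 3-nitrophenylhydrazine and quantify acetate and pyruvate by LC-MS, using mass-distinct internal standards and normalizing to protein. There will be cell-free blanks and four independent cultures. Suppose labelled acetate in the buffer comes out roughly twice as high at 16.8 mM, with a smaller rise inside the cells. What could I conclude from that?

The label is what makes this experiment interpretable. Uniformly labelled glucose gives pyruvate with three carbon-13 atoms, and decarboxylation leaves a two-carbon unit that appears as M+2 acetate. Background acetate from reagents and plasticware is almost entirely unlabelled, with only about 0.01% naturally M+2. Your cell-free blanks cover any labelled acetate arriving with the tracer, while the internal standards correct for recovery and ionization.

With Min6 cells, one might wonder whether glucose responsiveness has faded in culture. That would matter if the two conditions looked the same, because a real effect could have been hidden. Here, though, it would tend to shrink the difference, and a doubling would itself show that your cells respond to glucose in the respect you are measuring. A rise also makes biochemical sense, since glucokinase, half-saturated at roughly 8 mM, allows much more glycolytic flux at 16.8 than at 2.8 mM. A parallel increase in M+3 pyruvate would fit that picture.

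The smaller rise inside the cells is reasonable too. Acetate crosses membranes readily, so the intracellular pool is a snapshot of something turning over, whereas the buffer accumulates an hour's net output. Because both pools rise, the result points to increased production, with much of the extra acetate leaving the cells. Simply emptying an existing store would not give that pattern. Report M+2 acetate as blank-subtracted amount per milligram of protein per hour, with unlabelled acetate alongside it to show how total release behaves.

Provided the difference is consistent across your four cultures, you could conclude that Min6 cells convert glucose carbon into acetate and release it, and that raising glucose from 2.8 to 16.8 mM roughly doubles the net release of glucose-derived acetate over that hour.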